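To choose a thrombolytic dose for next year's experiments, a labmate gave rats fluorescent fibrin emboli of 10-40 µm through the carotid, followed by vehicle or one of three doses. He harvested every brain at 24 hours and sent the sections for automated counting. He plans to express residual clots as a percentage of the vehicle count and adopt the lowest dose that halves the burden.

His vehicle count may itself be zero, leaving no way to rank doses. Rats can clear such small clots from vessels and parenchyma within a day, whereas mice retain some for days. As the evidence is slim, he should pilot untreated rats immediately after injection and at 1, 3, 6 and 24 hours. He should co-inject a low, fixed number of distinguishable polystyrene beads, which persist, and drop animals with few or none. He can then compare clots per bead across doses at an hour when controls still hold plenty.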